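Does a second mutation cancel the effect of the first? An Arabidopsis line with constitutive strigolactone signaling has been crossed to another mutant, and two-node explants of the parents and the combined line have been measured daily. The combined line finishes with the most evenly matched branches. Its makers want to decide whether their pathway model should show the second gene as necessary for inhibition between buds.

A model drawn from final lengths could make the gene necessary for inhibition that persists without it. To see why, let each bud grow at rate v for a duration d, so its length is roughly vd. With equal rates, the relative growth index is

RGI = longer/combined length = max(d₁, d₂)/(d₁ + d₂).

Starting times appear nowhere. Two buds growing together for five days give 0.5. So does a bud that suppresses its neighbor for five days, then stops and leaves it five days to grow. Such handovers occur in some lines combining constitutive strigolactone signaling with other changes.

To recover the order, plot top against bottom length through successive days. Joint growth increases both coordinates, producing a diagonal. Taking turns increases one and then the other, producing an elbow. Count these shapes, along with paths that remain on an axis, in each genotype. Check against time that second buds start as leaders slow.

A shift toward diagonals supports weakened inhibition. Frequent elbows instead suggest strong inhibition followed by release, and would not justify the proposed model.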